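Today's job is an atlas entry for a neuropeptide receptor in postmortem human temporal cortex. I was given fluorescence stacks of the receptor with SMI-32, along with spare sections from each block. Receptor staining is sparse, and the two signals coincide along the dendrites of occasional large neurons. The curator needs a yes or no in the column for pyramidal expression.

Most people would count the overlap and enter yes. But in macaques, some big SMI-32-positive cells appear to be interneurons, and a few would suffice to create this picture. That evidence is thin, so I need to check our human tissue directly. I'll trace the cells to see whether they have pyramidal somata and dominant pia-directed dendrites or are multipolar. I'll also costain spares for receptor and neurogranin, keeping the receptor protocol unchanged. Only pyramidal shape together with neurogranin overlap will justify a yes. Until then, I won't enter even a tentative one.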